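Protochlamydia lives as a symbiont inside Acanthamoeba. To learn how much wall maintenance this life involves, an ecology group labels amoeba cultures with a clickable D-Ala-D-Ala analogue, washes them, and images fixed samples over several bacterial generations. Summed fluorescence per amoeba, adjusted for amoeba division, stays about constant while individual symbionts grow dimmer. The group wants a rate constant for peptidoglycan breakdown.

Begin with where label can be. Some is in the wall, L, and some may survive washing as free probe or precursors, R. If that pool enters the wall with rate constant a, and wall label leaves with rate constant k, then

dL/dt = aR − kL.

The fractional loss seen in an ordinary chase is therefore

k_apparent = −(1/L)·dL/dt = k − aR/L.

A constant total says only that the two terms are equal. Both could be tiny or both large, and division dims individual symbionts either way. Unlabeled D-Ala-D-Ala cannot be trusted to eliminate the second term. Setting a to zero does eliminate it, which leads to this procedure.

1. Find a fast, reversible inhibitor that prevents labeling when supplied with the probe. MP265 at 125 µM and the more toxic A22 at 75 µM are candidates, but their support comes from Chlamydia, so test them here. MreB-independent synthesis would need another blocker. Neither β-lactams nor D-cycloserine stops incorporation.
2. Pulse, wash, and divide cultures among inhibitor, vehicle and excess D-Ala-D-Ala. Fix at 0, 5, 15, 30, 45 and 60 minutes, then every hour.
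3. Test for R by restoring a. Remove the inhibitor from additional cultures after one hour, and fix them 30 and 60 minutes later without adding probe. A rebound shows active bacteria drawing on a reservoir, whether stored or recycled.
4. Fit background-subtracted integrated signal per amoeba under the block to L(t) = A·exp(−kt) + C, where C is residual signal. The half-life is ln(2)/k.
5. Rule out lysis and cell loss by counterstaining and testing viability, and confirm with another inhibitor.

The resulting k describes arrested bacteria, because the drug may affect breakdown too. A symbiont with a full sacculus may truly turn over slowly. If the blocked and ordinary curves coincide, aR was negligible and the original chase is adequate.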